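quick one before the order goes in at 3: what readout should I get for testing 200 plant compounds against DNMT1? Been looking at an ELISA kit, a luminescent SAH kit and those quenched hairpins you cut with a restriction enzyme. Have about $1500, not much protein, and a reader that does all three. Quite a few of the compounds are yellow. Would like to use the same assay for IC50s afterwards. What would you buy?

I'd buy the luminescent SAH kit (MTase-Glo) and white, low-volume 384-well plates. It uses little protein, suits IC50s and suffers less from yellow compounds than fluorescence does. Price up about 1,000 wells to cover duplicates, controls and follow-ups, and add a hemimethylated DNA substrate and a reference inhibitor, such as GSK3685032. SAH won't work as your control inhibitor because it's what the kit detects.

Start with 4 to 5 µl reactions, a few µM SAM, 10 µM compound, no more than 1% DMSO and 0.01% Triton X-100 to limit aggregation. Titrate DNMT1 from about 5 to 100 nM over an hour at 37°C, then use the lowest amount giving a linear signal and Z' above 0.5. It's a slow enzyme, so check that your stock will stretch before screening.

Retest hits against a fixed amount of SAH without DNMT1 to catch light absorption and inhibition of the detection enzymes, which is common with flavonoids. Check the survivors for DNA intercalation too.

Hairpins are cheaper for thousands of compounds, but yours may quench, fluoresce or inhibit the restriction enzyme. ELISA costs too much for the full screen, so save it for confirming your best few hits.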